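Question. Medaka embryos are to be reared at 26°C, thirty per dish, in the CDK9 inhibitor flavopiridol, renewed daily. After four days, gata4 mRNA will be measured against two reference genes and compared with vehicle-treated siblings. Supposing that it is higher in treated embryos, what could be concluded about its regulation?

Model answer. The only measurement follows days of unbroken treatment. Living systems often adjust over such periods, so late readings can hide or reverse the first response. Similarly, chronically stressed knockout cells can show normal stress markers, possibly because feedback quiets them.

Here, a rebound could be mistaken for evidence that CDK9 represses gata4. That is only a suspicion in medaka. In zebrafish, however, phosphorylation of CDK9's target, polymerase II Ser2, can recover despite daily dosing, while gata4 swings from low to high. With other CDK inhibitors, a transcript in human cancer cells can rebound even without that recovery.

Conclude only that prolonged exposure raises gata4. To infer regulation, measure gata4 and phospho-Ser2 within the first few hours and at harvest, and take the direction from the earliest sample with clearly reduced phosphorylation.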